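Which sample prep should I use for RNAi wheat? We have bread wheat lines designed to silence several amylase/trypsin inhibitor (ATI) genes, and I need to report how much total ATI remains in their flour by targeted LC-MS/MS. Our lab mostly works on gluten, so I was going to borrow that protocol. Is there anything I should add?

If that protocol is hot propanol/Tris/DTT plus acetone precipitation, your lines could look lower in ATIs than they are. It pulls out plenty of protein, but some wheat flours give higher ATI totals with mild bicarbonate, notably for 0.19, 0.53 and WASI. Extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 30 minutes, 22°C), spin, and vacuum-dry the supernatants. Reports from different labs conflict, so try both on one silenced line in triplicate, comparing per gram of flour. Stay with bicarbonate unless propanol matches it.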